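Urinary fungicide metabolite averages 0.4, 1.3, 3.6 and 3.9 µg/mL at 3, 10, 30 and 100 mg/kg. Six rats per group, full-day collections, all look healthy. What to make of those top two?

Something is leveling off, and I'd rule out the assay first. The lower three doses are nearly proportional, predicting about 12 µg/mL at the top. Rerun the top two groups diluted fivefold and tenfold before extraction. Higher corrected values mean the method was saturating.

Next, multiply concentration by urine volume, since greater output at 100 mg/kg could hide greater excretion, even in healthy rats.

If the plateau survives both checks, it probably reflects limited absorption or saturated metabolism, provided the top dosing preparation was at strength and well suspended. Disproportionately more parent compound in feces suggests poor absorption, while rising plasma parent suggests saturated metabolism. Collecting to 72 hours will catch delayed excretion. If it's real, this marker can't distinguish doses above roughly 30 mg/kg.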